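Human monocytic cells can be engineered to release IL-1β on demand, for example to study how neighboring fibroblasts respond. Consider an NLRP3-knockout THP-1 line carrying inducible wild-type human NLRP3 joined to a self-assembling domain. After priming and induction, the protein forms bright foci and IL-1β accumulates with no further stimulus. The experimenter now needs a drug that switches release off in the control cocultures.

Most people would choose MCC950, since its binding site is intact. However, it holds the NACHT domain closed, and scaffold-driven clustering probably loosens that conformation, so even dosing before induction can fail. The evidence comes from a few fusions in mouse cells, so human cells need their own test. Titrate MCC950 alongside oridonin and CY-09 before induction, calculate 100 × treated/vehicle, and check viability. Verify the MCC950 on nigericin-stimulated wild-type NLRP3. If only the alternatives suppress the fusion, use one of them, and do not conclude that signaling bypasses NACHT.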